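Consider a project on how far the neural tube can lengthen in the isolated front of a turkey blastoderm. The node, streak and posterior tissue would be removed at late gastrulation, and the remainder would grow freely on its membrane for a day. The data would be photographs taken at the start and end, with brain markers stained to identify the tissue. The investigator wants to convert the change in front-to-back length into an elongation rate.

End-to-end length combines growth with folding. In HH4 chick explants, the cut leaves a slot, and the divided neural plate collides and folds back into it. Turkey tissue plausibly does likewise, in which case length would misreport elongation.

It follows that the slot should be shut. Press its edges together, then burn a tight ring of spots in the surrounding membrane with a 250°C soldering iron. Confine intact embryos too, to control for the barrier.

First compare about ten such explants with ten open, loose ones. Equally straight, unfolded tubes would persuade me to keep the original protocol. If closure removes folding, measure closed explants.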